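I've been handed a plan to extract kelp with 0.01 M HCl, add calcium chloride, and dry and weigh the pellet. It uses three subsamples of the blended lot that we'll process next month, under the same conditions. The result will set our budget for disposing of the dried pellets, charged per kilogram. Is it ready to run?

I'd ordinarily worry about unrepresentative seaweed, but these samples come from the very lot we'll use.

What catches my eye is a mixed precipitate measured only by weight. Such totals mislead when they're assigned to one ingredient, because all the others get counted as that ingredient. With acid this mild, a calcium pellet can be mostly non-alginate, with more fucose than mannuronic acid. Calling it alginate could overstate yield severalfold, and a yield claim would need measured sugars.

Our pellet may well be like that. But disposal costs the same per kilogram whatever the proportions, so total mass is exactly what I need. I'll run the plan unchanged, calculate dry precipitated solids per kilogram of kelp, and multiply by the lot size and the disposal rate.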